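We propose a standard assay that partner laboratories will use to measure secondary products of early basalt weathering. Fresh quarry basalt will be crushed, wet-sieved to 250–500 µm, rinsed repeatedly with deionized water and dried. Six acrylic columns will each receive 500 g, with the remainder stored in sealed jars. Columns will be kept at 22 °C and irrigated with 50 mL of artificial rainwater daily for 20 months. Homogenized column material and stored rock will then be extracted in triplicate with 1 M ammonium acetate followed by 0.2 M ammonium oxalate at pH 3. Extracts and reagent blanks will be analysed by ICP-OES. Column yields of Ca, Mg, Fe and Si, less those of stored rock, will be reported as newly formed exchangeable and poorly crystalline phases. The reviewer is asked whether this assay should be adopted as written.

Ammonium acetate and acid oxalate get their usual interpretations from soils, where exchange sites and poorly crystalline products often dominate what dissolves. This material is almost entirely freshly broken primary rock. Acid oxalate can attack magnetite, olivine and basaltic glass, while acetate can release Ca and Mg from fresh surfaces and any carbonate. The background could therefore rival or exceed the small amount of secondary material formed.

Subtracting stored rock would solve that if the primary contribution stayed constant. However, the columns receive about 30 litres each over 20 months, which should preferentially remove the most reactive surfaces and remaining fines, while the jars preserve them. Coatings could further shield the column grains from the extractants. The difference is then secondary material gained minus any primary extractability lost. It could understate formation, or even be negative while new phases are accumulating.

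Does the washing prevent this? Wet sieving and rinsing remove loose dust and soluble salts, but I can't assume they remove damaged surface layers or reactive grains that take months to dissolve. Reagent blanks address contamination, and six columns with triplicate extractions address precision, so neither would expose this bias. Slow alteration in dry sealed jars seems minor, and ICP-OES is suitable for these elements. Export in the drainage is also acceptable if the target is retained products.

I'm confident that the subtraction doesn't uniquely measure new phases, although I can't tell how large the error would be. It could also vary among basalts, which matters for a shared standard. I would recommend against adoption as written. The results should be reported as net changes in extractable elements, and the interpretation as secondary products should wait for a validation that examines stored and weathered grains before and after extraction, using electron microscopy and mineralogical analysis to establish what each reagent actually removes.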